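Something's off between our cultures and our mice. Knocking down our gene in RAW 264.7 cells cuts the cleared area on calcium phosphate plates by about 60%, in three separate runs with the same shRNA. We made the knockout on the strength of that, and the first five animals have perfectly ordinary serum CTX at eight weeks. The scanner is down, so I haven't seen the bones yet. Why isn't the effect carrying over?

It may be carrying over. Serum CTX can be normal or even high when osteoclasts barely resorb, probably because extra cells mask weaker ones, and five mice could miss a modest change. Dividing by TRAcP 5b won't settle it, since some defects also reduce TRAP secretion. X-ray a leg if you can, and stain tibial sections with TRAP and toluidine blue for osteoclast numbers, excess trabeculae and retained cartilage.

My next suspect is an off-target effect, since all three runs used one shRNA. Compensation in the knockout, or residual protein, is also possible.

Confirm the protein is gone, then grow knockout and littermate osteoclasts on bone slices and your plates, counting cells as well as resorbed area. Use spleen for both if bone fills the marrow cavity. A defect on bone suggests CTX missed it or the animal compensates. A defect only on plates implicates the substrate. If both are normal, test a second shRNA and an shRNA-resistant rescue.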